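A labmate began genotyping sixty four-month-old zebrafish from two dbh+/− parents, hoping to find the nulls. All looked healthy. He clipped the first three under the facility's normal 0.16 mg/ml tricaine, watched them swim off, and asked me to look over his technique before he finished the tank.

I told him to stop and switch to 0.08 mg/ml, which this tank needed from the outset. Adult dbh nulls frequently die after the normal dose but survive half strength. His three recoveries offer little comfort, because three quarters of these siblings are not nulls. He should dilute 2 ml of buffered 4 mg/ml stock to 100 ml, wait longer for each fish to stop responding, and recheck everyone tomorrow. The dose reflects one lab's practice, so any dead fish should be genotyped. Nulls also need watching after mating, when they sometimes die.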